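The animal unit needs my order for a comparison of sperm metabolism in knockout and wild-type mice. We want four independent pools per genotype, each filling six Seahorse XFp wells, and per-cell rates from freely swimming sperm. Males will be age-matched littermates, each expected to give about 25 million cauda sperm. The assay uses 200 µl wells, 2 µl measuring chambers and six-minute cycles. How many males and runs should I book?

Differences in age and background are what a reviewer would query first, and the matched littermates answer that. Before counting animals, though, I need to know how much of each sample will actually be measured. Where a reading draws on a fixed pocket of a larger suspension, the entire vessel must be stocked at the concentration that the pocket needs. Budgeting just for the cells that produce the signal leaves a large shortfall.

My pocket is a hundredth of the well. At the million per well used for attached sperm, one male would seem ample for a plate, yet each reading would rest on 10,000 cells. I could use up the cohort on traces too weak to distinguish the genotypes.

Unattached sperm work at about 8 × 10⁶ per well. Six wells take 48 million, or two males with little to spare. Eight pools therefore mean sixteen males, eight of each genotype, and eight runs with two blanks apiece. I'll prepare one pool of each genotype per session and alternate which goes first.

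There is no need to schedule plate coating. Even at this density, a two-minute mix and one-minute pause replace the oxygen used in each reading, and basal rates are steady for about 50 minutes. Twelve minutes of equilibration plus six cycles comes to 48 minutes, and I'll use cycles three to six.

I do need microscope time after every run. Each well gets mixed and a 10 µl sample counted, and its oxygen consumption and acidification get divided by (sperm per µl × 2 µl).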